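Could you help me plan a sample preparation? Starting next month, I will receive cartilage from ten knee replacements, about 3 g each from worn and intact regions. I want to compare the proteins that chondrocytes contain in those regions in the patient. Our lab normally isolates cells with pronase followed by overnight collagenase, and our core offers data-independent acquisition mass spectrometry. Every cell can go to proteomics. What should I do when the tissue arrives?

Fix it lightly before you isolate anything. Live chondrocytes react to digestion, and some stress proteins can climb tenfold or more, obscuring regional differences. Hurrying or blocking translation still leaves signaling and degradation running.

1. Put about 1.5 g of fresh fragments per region into 0.1% paraformaldehyde for 2 hours at 4°C, then rinse in PBS. Avoid histology's 4%, which may impair digestion and extraction.
2. Digest at 37°C with 0.1% pronase for 1 hour, then with 0.1% type I collagenase overnight, shaking. The cells will still come free.
3. Strain at 100 µm, spin at 300 × g for 5 minutes, wash well, and snap-freeze.
4. Ask the core for 5% SDS lysis and S-Trap trypsin digestion. Around 7,000 quantified proteins is realistic.

For your first few donors, also fix a matched portion after digestion. The portion fixed first should contain much less HMOX1, NOS2 and MMP3. If it does not, fix sooner and cut smaller. Describe your results as approximating the joint, because the method has not been checked against an undigested proteome.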